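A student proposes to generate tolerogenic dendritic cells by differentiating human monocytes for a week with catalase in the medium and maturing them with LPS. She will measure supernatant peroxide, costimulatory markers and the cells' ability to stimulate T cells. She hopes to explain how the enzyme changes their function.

**1. Would less peroxide in the supernatant show that her cells are short of oxidants?**

No. At 1000 U/mL catalase, such cultures lose about a third of their medium H₂O₂ while gaining about 60% in intracellular oxidant signal. Oxidants inside the cells contribute to their low CD86.

**2. What should her first experiment include?**

She should pair a supernatant peroxide assay with an intracellular oxidant probe in every culture, using untreated cells from the same donor as the reference. Cultures with and without catalase should each receive vehicle or an oxidant suppressor, either 20 nM MitoQ or 10 µM diphenyleneiodonium. On day 7, she should read both compartments, markers and viability, then wash cells for the T cell assay. Inactivated catalase and an endotoxin test check the enzyme preparation.

**3. How should she interpret weak T cell stimulation?**

If a compound kills the cells or leaves their signal unchanged, that test is uninformative. If the signal falls but stimulation stays weak, she should withhold an oxidant explanation for that function. If the signal falls and viable cells stimulate better, she should conclude that intracellular oxidants contribute.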